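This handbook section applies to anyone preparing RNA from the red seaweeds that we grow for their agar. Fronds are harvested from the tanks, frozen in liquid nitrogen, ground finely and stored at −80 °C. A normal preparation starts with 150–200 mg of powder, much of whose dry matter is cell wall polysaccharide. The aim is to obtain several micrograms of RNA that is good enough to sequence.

1. Choose guanidine and silica. CTAB with lithium chloride suits phenolic-rich browns, but here expect it to recover a quarter as much or less, often more degraded. Agar does not justify a specialist kit either.
2. Vortex the still-frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA, because RNases must be stopped immediately.
3. Pellet debris at 15,000 g for five minutes at room temperature to protect the column.
4. Combine the supernatant with one volume of absolute ethanol so that RNA binds, and spin through a silica column at 8,000 g for one minute.
5. Remove contaminants with 400 µL of 3 M sodium acetate, then two 500 µL washes of 70% ethanol, spinning likewise.
6. Drive off ethanol at 13,000 g for five minutes, elute in 20 µL of water and remove DNA with DNase.
7. Pilot each species in triplicate from one powder, because evidence is limited. Require a 28S/18S ratio of at least 1.0, since plentiful RNA can still be degraded.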